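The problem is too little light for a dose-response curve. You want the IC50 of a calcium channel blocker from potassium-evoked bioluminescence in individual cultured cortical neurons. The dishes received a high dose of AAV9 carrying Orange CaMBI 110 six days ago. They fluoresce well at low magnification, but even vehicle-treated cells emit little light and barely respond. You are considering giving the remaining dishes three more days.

Check fluorescence at high magnification before waiting. Overexpressed Orange CaMBI 110 forms puncta, leaving cells fluorescent but barely luminescent and unresponsive, which can masquerade as channel block. Only faint, diffuse cells may benefit from another day.

If you see puncta, transduce fresh cultures and collect the curve on day 4, since aggregation can be extensive by day 5. That timing has thin support and may shift with dose, so count punctate cells daily from day 3. Exclude them by appearance before viewing responses, report the fraction removed, and then fit the IC50.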